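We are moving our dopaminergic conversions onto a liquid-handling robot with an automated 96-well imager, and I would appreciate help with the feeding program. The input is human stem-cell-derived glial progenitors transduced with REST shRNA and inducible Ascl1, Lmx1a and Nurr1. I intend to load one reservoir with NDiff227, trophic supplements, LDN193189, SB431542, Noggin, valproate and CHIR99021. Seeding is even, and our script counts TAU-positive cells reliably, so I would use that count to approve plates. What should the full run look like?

Change what goes into the reservoir. Fill it with Neurobasal and B27, and leave out LDN193189, SB431542, Noggin, valproate and especially CHIR99021. For glial progenitors, this can improve the efficiency of making tyrosine hydroxylase (TH)-positive neurons by about an order of magnitude. Dropping the additives while keeping NDiff227 is unlikely to be enough. Your script would miss the loss, because TAU counts are similar in good and poor media.

1. Program an addition of 2 µg/mL doxycycline in glial medium for the day after transduction. Hold that concentration for the whole run.
2. Schedule the exchange into B27/Neurobasal for day 3. Include the conventional supplements, which are 0.5 mM dibutyryl-cAMP, 2 µM LM22A-4, 10 ng/mL NT-3 and 2 ng/mL GDNF. Do not add a CHIR99021 priming step, as early exposure alone reduces TH yield.
3. Qualify each new line on plates that cross the base media with three treatments: complete cocktail, cocktail without CHIR99021, and none. Include NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal, and repeat with separate progenitor batches. The recommendation rests on a single laboratory's experience, and the order of the best options could differ for you.
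4. Add a TH channel to the day 14 scan. Approve plates on TH-positive cells per well and on the percentage of TAU-positive cells that express TH.
5. Reserve wells for GFAP and Ki67. Unconverted glia divide more in this medium, so check that segmentation copes with crowding. A stronger whole-well glial signal need not mean worse neurons.
6. Stain sister wells for DDC, and test potassium-evoked dopamine release at around three weeks. Neither result proves electrical maturity.

Save the program under the starting cell's name. Adult fibroblasts need their own version, with added Lmx1b, Foxa2 and Otx2, a 1:1 DMEM/F12:Neurobasal base with N2, and all the cocktail components except valproate.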